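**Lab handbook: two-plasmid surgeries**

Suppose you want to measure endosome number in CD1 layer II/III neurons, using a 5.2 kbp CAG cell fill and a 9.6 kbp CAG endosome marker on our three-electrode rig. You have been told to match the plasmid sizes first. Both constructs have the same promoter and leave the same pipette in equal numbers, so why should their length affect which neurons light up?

The cause is unsettled. Tissue may act like a gel, letting smaller DNA travel farther into the progenitor zone. Alternatively, large plasmids may enter cells or express less efficiently, and so fall below detection first in cells that receive little DNA.

The outcome in this preparation is clear. The larger plasmid labels later-born, superficial neurons, and the smaller labels those plus deeper ones. Cells with only the smaller plasmid average about 30–40 μm deeper than double-labeled cells, with heavy overlap. These steps work under either explanation.

1. **Match sizes for co-expression.** This matters most, because it largely prevents the segregation. Noncoding DNA outside the expression cassette will lengthen the shorter construct. Keep a mismatch only when you want staggered labeling.
2. **Mix at equal molarity.** Equal lengths mean equal masses. For a staggered pair, use about 2 μg/μL each, adjusted to equal molarity, and at most 4 μg/μL total. Hold concentration steady between embryos, because it affects separation.
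3. **Keep the plasmids on ice and run them uncut on a gel.** This protects the stocks and shows whether they are intact and supercoiled.
4. **Inject the lateral ventricle at E14.5.** Upper-layer neurons are being generated at this age.
5. **Place two negative electrodes laterally and the positive over the target.** DNA moves toward the positive electrode.
6. **Give six 50 ms pulses at 35 V, 1 s apart.** Keep these settings fixed, since field strength also affects separation.
7. **Compare labeled populations within each brain at P7.** This keeps differences between surgeries out of the comparison.

For the endosome count, enlarge the fill to about 9.6 kbp and inject it with an equal mass of the marker.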